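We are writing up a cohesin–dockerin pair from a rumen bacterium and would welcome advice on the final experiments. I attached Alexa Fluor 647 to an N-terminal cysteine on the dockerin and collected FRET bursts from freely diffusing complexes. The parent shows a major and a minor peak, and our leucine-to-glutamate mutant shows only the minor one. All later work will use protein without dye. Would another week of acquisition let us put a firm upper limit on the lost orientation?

Spend that week comparing labeled and unlabeled mutant by force spectroscopy, provided the two orientations have distinguishable mechanics. Extra bursts would only tighten a limit for the fluorescent construct. A fluorophore at a chain end can penalize one orientation enough to make a modest substitution appear decisive, even though the parent retains both peaks. Your lost orientation might still account for most dye-free complexes.

Anchor both partners at defined sites, each fused to a known marker domain, and accept only curves in which both markers unfold. Score entire curves, since a strong complex may break at low force once a stabilizing domain gives way. Check that the proportions hold across pulling speeds, and include the parent in both forms.

Express each targeted fraction as odds, f/(1−f). If labeled mutant odds divided by unlabeled mutant odds fall well below one, the dye is suppressing that orientation. Compare unlabeled mutant with unlabeled parent in the same way to find the glutamate's contribution.

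Publish the unlabeled fraction with its contact time, and try longer contacts if later work involves equilibrated mixtures.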